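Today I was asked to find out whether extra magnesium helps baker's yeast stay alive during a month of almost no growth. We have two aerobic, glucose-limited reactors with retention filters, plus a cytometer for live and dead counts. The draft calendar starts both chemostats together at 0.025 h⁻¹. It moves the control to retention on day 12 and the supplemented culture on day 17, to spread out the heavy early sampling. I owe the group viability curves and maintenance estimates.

I need magnesium to be the only difference, and this calendar adds five chemostat days to one treatment. Both cultures will have passed five volume changes, but that only tells me the old medium has washed out. Five days is just four generations or so, making mutant takeover unlikely, yet that doesn't establish equal adaptation to scarcer glucose either.

A longer slow chemostat can raise later maintenance and lower viability in recombinant Komagataella phaffii. The evidence is limited and may not carry over to baker's yeast, but such an effect could hide a benefit from magnesium.

I'll stagger the inoculations instead, counting backward from each switch. Every culture gets 280 hours of chemostat feeding, or seven volume changes, with steady state confirmed. Any overrun gets analyzed separately.

I'll measure viability throughout and account for retained dead cells when fitting growth. With negligible product, maintenance is glucose uptake per viable biomass minus the ratio of growth rate to maximum biomass yield. Before allowing a looser calendar, I'd replicate the control at two durations.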